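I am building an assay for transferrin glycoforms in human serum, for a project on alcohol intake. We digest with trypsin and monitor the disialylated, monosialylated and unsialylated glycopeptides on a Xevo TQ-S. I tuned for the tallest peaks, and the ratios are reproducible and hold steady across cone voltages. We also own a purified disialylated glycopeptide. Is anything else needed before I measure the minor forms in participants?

Yes, find out whether the source is making some of those minor forms. When the disialylated peptide dominates, even slight breakdown can greatly inflate a coeluting monosialylated signal. Steady ratios across cone voltages cannot exclude this, since the breakdown may happen as the spray dries.

Run your purified material while recording both transitions. Call the disialylated area P and the monosialylated area at exactly that retention time D. Your readout is F = D/(D + P).

Build a two-level factorial around 400 °C desolvation temperature, 400 L/h desolvation gas and 3 kV capillary voltage, and repeat the midpoint to estimate noise. Fit one model for F and another for P. Cooler, slower gas should help most, with a smaller benefit from reduced capillary voltage. Accept shorter peaks in exchange for minimal F, provided the minor forms stay measurable. Monitoring the m/z 138 oxonium product may recover sensitivity.

These starting values come from a single Lys-C antibody peptide. Tryptic transferrin peptides could still respond to cone or offset, so check F against both at the new conditions.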